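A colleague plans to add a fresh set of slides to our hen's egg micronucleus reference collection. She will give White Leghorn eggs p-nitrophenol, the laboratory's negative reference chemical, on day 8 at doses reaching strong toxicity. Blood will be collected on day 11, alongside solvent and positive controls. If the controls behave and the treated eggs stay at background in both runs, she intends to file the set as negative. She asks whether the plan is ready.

A quick negative call can be wrong when an unknown compound drives viability under 40% at less than roughly 1 mg/egg on day 8. Benzo[a]pyrene does this without raising micronuclei, despite being genotoxic. For an unknown with that pattern, I would ask for new range-finding on day 9, followed by one day-9 dose and day-11 sampling, before accepting the result.

Here, however, the chemical is p-nitrophenol, and it is serving as a negative reference. It is negative in vivo, and it stays negative in eggs dosed on day 9. There is no hidden activity for a later dose to uncover, and these slides will not be used to clear an uncharacterised substance. Adding a retest would use more embryos without changing how the set is filed.

The ordinary safeguards are enough. She should code the slides, record viability, and confirm that both controls meet the laboratory's acceptance criteria. The plan should go ahead on day 8 as written, with reproducible background counts filed as negative.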